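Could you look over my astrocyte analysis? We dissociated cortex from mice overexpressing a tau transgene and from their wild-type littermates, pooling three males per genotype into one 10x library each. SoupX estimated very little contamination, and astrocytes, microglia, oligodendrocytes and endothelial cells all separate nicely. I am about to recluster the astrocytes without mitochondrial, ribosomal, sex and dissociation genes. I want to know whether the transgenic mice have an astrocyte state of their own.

Each genotype is a single library, so anything peculiar to one library will look like a tau effect. Cmss1 and Cdk8 can rise across all cell types in a mouse library despite low contamination, and your list catches neither.

Before subsetting, compare the libraries within each of your four cell types. Flag genes that change more than twofold in the same direction in all of them. Keep coherent programs, such as interferon signaling, and treat scattered, unrelated genes as suspects.

Extend your list with those suspects plus Cmss1, Cdk8, Gm42418 and Malat1, verifying the symbols. Consider adding the transgene and any pseudogenes, which could split cells by genotype alone. Find 3,000 variable genes, drop the listed ones, and scale the top 2,000 for PCA, leaving the counts intact.

Then cluster with and without the exclusions, inspecting loadings, markers and library mixing. The case against these genes is observational, so this tests their influence in your data. A real astrocyte state should hold together, although firmly attributing it to tau will take replicate libraries.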